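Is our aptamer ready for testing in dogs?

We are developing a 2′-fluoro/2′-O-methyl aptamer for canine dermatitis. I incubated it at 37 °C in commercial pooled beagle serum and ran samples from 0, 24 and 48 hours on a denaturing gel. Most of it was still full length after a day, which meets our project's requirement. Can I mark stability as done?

**Best answer:** Not yet, because you may have bought a gentle bottle. Among human sera, a modified aptamer's half-life can vary more than tenfold, so the serum can decide whether it clears a one-day requirement. The evidence is limited even for people, and you will need to check the spread in dogs yourself.

Get serum from at least three dogs, unpooled and not heat-inactivated. Order a clinically validated comparator with similar chemistry, such as pegaptanib's oligonucleotide, matching your PEG status and ideally your end protection. It provides a yardstick for how harsh each serum is.

Incubate both molecules in each serum at 37 °C, at equal concentrations and serum fractions. Sample at 0, 5, 15 and 30 minutes and 1, 2, 4, 8 and 24 hours. Fit the full-length fraction to exp(−kt), take 0.693/k as the half-life, and divide yours by the comparator's for each dog.

A reasonable working rule is to continue if that ratio is at least one in the harshest serum and survival in the others suits your treatment. If neither molecule decays, ranking them requires harsher serum.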